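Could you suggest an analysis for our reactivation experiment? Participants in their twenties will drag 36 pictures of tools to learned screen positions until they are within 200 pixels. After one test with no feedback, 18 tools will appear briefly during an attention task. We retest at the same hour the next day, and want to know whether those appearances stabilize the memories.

Use each participant's pre-cue answer as your reference. People repeat their small mistakes, with around three quarters of next-day responses lying closer to that answer than to the trained position. Target-based scores can conceal stabilization even after baseline subtraction, because sideways moves barely register.

Exclude wild pre-cue guesses and equate the two tool sets on pre-cue error. For each tool, calculate √(Δx² + Δy²) between its pre-cue and next-day placements. Preregister this as primary, compare each participant's cued and uncued means, and report distance from the trained position to show accuracy.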